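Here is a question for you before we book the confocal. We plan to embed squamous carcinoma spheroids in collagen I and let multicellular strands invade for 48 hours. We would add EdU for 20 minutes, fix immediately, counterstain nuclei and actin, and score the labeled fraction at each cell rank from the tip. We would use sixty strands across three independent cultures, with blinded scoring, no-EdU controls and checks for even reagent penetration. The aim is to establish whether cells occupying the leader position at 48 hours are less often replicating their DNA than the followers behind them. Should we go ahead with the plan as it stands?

I need the label to report DNA replication in whichever cell leads at 48 hours. Leaders and followers can swap places, so my first worry is that a cell takes up EdU at one rank and is scored at another. But exchanges generally take hours, and cells in collagen move only a few micrometres to perhaps a cell length in 20 minutes. With immediate fixation, few will change rank, and essentially none will pass from S phase through division. Swapping would matter for a claim that leading suppresses replication, but the aim here concerns only the current occupants.

EdU next has to cross the gel and enter the cells, and the detection reagents must follow. Poor access could make buried followers falsely negative, hiding a leader deficit. Strands are thin, however, and the penetration checks address this, while the no-EdU controls cover background. A short pulse gives dimmer nuclei, but 20 minutes is normally ample for proliferating carcinoma cells.

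Then comes the staining. Standard copper-catalysed click chemistry can spoil phalloidin labeling, and I need the actin outline to tell which nucleus belongs to the tip cell. That is a matter of reagent choice, since copper-protected formulations preserve it. With the outlines intact, confocal stacks can separate overlapping nuclei, and blinding limits bias in ambiguous assignments.

Finally, the images become counts, and sixty strands give me only sixty leaders. If, for illustration, a third of cells were labeled, the standard error on the leader fraction would be about six percentage points, before any variation between cultures. That can reveal a substantial deficit, though it cannot exclude a subtle one, and the three cultures will show whether the direction repeats.

I see little risk that this design would misrepresent who is replicating at 48 hours. I would book the confocal and go ahead as planned, using a phalloidin-compatible click reagent.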